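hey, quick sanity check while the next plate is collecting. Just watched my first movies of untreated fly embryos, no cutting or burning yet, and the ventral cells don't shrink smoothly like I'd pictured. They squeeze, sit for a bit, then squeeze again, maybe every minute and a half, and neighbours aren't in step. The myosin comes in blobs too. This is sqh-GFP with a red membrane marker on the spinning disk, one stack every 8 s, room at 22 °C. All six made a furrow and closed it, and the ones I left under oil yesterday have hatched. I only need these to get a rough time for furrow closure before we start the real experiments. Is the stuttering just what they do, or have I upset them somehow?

That's just what they do. Ventral cells constrict in pulses: myosin gathers in blobs across the apical surface and squeezes, then the cell holds its smaller shape until the next pulse. A period of about a minute and a half, with neighbours out of step, is typical of this ratchet. With all six furrows closing and yesterday's embryos hatching, there's no reason to change anything.

For your timing, pick a start you can spot reliably, such as the first apical constriction, and call it closed when the two sides meet at the midline. The median and range from these six will do for a rough figure. Keep the same landmarks and stay near 22 °C for the real experiments, since temperature changes the pace.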